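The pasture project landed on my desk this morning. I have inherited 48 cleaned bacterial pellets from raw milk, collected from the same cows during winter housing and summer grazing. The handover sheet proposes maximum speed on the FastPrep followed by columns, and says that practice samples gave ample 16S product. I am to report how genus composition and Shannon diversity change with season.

Ample product could hide low Staphylococcus and Streptococcus shares and reduced diversity from beating alone. I will weaken the walls first, allowing 30 minutes for lysozyme plus mutanolysin at 37 °C and 30 for proteinase K at 55 °C, before heating, beating and purifying.

I cannot assume maximum speed is most accurate, either. I need a whole-cell mock with staphylococci, streptococci, Gram-negatives and Corynebacterium, digested and then beaten gently or hard. Its known composition will decide. Because labs report conflicting outcomes, I will also compare spare milk replicates with and without digestion.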